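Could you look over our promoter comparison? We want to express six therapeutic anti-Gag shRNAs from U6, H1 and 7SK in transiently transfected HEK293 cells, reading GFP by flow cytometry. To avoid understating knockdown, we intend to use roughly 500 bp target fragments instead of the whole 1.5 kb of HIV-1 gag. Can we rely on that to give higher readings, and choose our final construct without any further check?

Yes, you can rely on short fragments to raise apparent knockdown for most anti-Gag hairpins in these cells. The average advantage over long inserts is roughly 15 percentage points, enough to keep many good hairpins above a 75% cutoff. You do not need to build a long reporter to demonstrate it again.

Choosing the final construct does take another check. Short-reporter results broadly agree with suppression of capsid output from full-length HIV-1, but individual hairpins can depart from that pattern. Nor is there proof that shortening improves ranking.

Clone each target within 425–650 bp after the GFP stop codon, and use the same fragment for all three promoter versions of a hairpin. Keep DNA amounts matched, and include an untargeted red plasmid and an empty-vector control. Read at 48 hours, expressing green/red relative to that control. Prefer constructs with more than 75% knockdown and little change in red, and expect that some hairpins may stay poor.

Go ahead with your short reporters, and select the promoter and hairpin after testing the best pairs on the native transcript.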